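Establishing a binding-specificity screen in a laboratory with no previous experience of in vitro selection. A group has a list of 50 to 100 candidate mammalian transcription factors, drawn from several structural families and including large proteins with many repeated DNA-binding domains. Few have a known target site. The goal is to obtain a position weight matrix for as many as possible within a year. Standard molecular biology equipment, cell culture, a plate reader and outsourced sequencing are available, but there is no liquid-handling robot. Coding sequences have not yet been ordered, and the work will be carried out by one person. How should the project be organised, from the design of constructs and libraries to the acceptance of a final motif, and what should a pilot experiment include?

I would use manual HT-SELEX in 96-well plates, with magnetic beads and a multichannel pipette. Allow three months for a pilot, five for screening and four for repeats and analysis.

Order pilot genes first, as binding domains with about 15 to 30 flanking residues in one SP6 wheat germ vector with N-terminal eGFP, so the plate reader can detect failed expression. Keep finger arrays intact, adding overlapping pieces for very long ones. Cell-free expression is quickest. Use wheat germ extract, because C2H2 zinc-finger arrays made in it tend to yield motifs much more often than those from HEK293 lysate or E. coli-based translation. The choice may matter less for other families. Reserve lysate for failures and proteins needing partners or modifications.

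Use barcoded libraries with 30 to 40 random bases, and sequence the input. Start with a few hundred nanograms of DNA per well, 50 to 100 mM salt, poly(dI-dC) and 50 µM zinc for finger proteins. Run four rounds with minimal PCR, sequencing a few hundred thousand reads from each. Keep amplified DNA away from the setup bench.

Pilot about eight proteins in duplicate, including known binders such as MAX, YY1 and CTCF, several difficult candidates and additional tag-only wells. Take them through to finished matrices, since good fluorescence doesn't establish activity, and order the rest once the controls reproduce.

Accept motifs that strengthen across rounds, recur with independent protein and library preparations, and are absent from negative controls. Build matrices from the earliest clearly enriched round, because later ones exaggerate specificity. Expect many long zinc-finger proteins to fail even so, and move those to genomic-fragment selection or ChIP-seq after one retry.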